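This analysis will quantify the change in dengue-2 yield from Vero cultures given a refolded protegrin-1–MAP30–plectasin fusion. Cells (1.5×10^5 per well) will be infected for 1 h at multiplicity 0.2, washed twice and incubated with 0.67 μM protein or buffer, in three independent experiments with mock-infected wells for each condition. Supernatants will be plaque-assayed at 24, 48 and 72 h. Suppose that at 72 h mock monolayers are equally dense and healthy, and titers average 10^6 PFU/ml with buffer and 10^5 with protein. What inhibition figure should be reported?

The fall from 10^6 to 10^5 PFU/ml leaves one tenth of the control yield, so the question is whether anything besides antiviral activity could account for that. MAP30 inactivates ribosomes and protegrin can damage membranes, so sick host cells are a reasonable concern. However, explaining a tenfold drop through cell loss would require most of the monolayer to disappear, and a general translation block of that size sustained for three days should leave visibly sparse or unhealthy cultures. Your treated mock wells saw the same dose for the same time and remain as dense and healthy as the buffer wells. Mild slowing of translation could escape that check, but general toxicity is unlikely to explain the result. Preferential action on infected cells would still count as an antiviral effect, although its mechanism would remain open.

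Protein carried over in the supernatant could also suppress plaques on the indicator cells. Counting a sample at 10^5 PFU/ml, though, takes roughly a hundredfold to thousandfold dilution, which lowers 0.67 μM to about 0.7 to 7 nM before any overlay is added. The protein would need to be strongly active at a tiny fraction of a dose that gave only one log of inhibition in culture, which is unlikely.

I would report 90% inhibition of infectious dengue-2 yield, equivalent to a tenfold or 1 log10 reduction, at 0.67 μM and 72 h after infection at multiplicity 0.2, with no visible toxicity in matched uninfected monolayers. Give the spread across your three experiments and report the 24 and 48 h values separately, since the figure reflects several rounds of replication and may differ between time points.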